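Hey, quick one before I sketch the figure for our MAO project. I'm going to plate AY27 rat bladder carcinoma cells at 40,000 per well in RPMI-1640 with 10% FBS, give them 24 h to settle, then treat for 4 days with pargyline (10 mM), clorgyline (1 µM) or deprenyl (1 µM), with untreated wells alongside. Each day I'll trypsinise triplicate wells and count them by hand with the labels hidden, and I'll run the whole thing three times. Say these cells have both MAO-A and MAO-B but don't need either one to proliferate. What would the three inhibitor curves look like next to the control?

My first thought is that dispensable enzymes should give four overlapping curves, but that relies on each drug acting only on MAO. These inhibitors earned their selectivity in enzyme and tissue preparations at nanomolar to micromolar concentrations. Clorgyline and deprenyl at 1 µM are near that range and should preferentially inhibit MAO-A and MAO-B, respectively, with little else happening.

Pargyline at 10 mM is another matter. That is roughly a thousand times what I'd expect to need for MAO inhibition, applied for four days to dividing cells. At millimolar levels it can inhibit other enzymes, including the histone demethylase LSD1, and as a membrane-permeant amine it can disturb membranes and acidic compartments. The hydrochloride also adds an acid load to the medium. None of this requires the cells to depend on MAO, and even a modest effect compounds. If control cells doubled daily, a 25% slower growth rate would halve the day-four count.

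I also wonder whether it would simply kill cells. Counting after trypsinisation reflects proliferation only if cells stay alive and attached, and dead floaters leave with the medium. At this dose, death could account for a substantial part of the deficit. I can't separate that from arrest using these counts, although a fall below the number present at dosing would show cell loss.

I'd sketch clorgyline and deprenyl on top of the control, with pargyline clearly below, diverging over the first day or two and then rising slowly, flattening or declining. That gap would be an off-target effect, although it could easily be misread as showing that both isoforms must be blocked to stop growth. I'd add clorgyline plus deprenyl at 1 µM each and pargyline at about 10 µM, both of which should track the control, then check medium pH and score viability with the floating cells included.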